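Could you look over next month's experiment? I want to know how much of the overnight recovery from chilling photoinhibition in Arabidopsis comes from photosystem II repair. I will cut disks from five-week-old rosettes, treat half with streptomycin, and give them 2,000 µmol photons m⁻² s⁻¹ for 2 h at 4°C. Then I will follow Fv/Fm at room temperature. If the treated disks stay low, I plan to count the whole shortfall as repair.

The most important change is to save the disks for pigment HPLC, especially during recovery. In detached Arabidopsis leaves under severe light in the cold, streptomycin increases photoinhibition and largely stops the later conversion of zeaxanthin back to violaxanthin. Your treated disks will have both blocked repair and retained zeaxanthin, and Fv/Fm cannot tell you how much of the shortfall belongs to each.

Here is how I would run it.

1. Dark-adapt the leaves and cut enough disks for separate replicates at each time point, since extraction destroys them.
2. Infiltrate half with 3 mM streptomycin and half with water for 1 h.
3. Float all the disks on water and apply your cold light treatment.
4. Move them to 20°C and 10–20 µmol photons m⁻² s⁻¹ for 16 h.
5. Collect both groups before the light, immediately after it and during recovery, for instance at 2, 4 and 16 h. Give each disk 5 min of darkness, record Fv/Fm and drop it into liquid nitrogen.
6. Extract with acetone, centrifuge, filter and quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by reversed-phase HPLC.
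7. Work out the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z), and plot it on the same time axis as Fv/Fm.

Do not stop sampling pigments when the lamp goes off. Streptomycin leaves zeaxanthin formation unchanged, so the groups will look alike at that point and separate only afterwards. A milder exposure is no way around this either, because the drug slows epoxidation after moderate stress too, even while Fv/Fm matches the control.

The pigment data will reveal the side effect without removing it. Expect DEPS to fall overnight in the water disks and stay high in the treated ones. If you see that, present the shortfall as streptomycin-sensitive recovery, state that retained zeaxanthin confounds it, and leave out the percentage attributed to repair.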